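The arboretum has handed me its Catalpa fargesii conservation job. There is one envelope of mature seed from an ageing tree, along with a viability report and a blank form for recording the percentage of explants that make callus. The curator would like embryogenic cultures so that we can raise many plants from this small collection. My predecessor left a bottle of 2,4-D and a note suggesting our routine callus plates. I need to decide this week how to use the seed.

I shouldn't stake the envelope on those plates. In the close relative C. bungei, mature embryos given 2,4-D with little cytokinin tend to make brown callus that dies, whereas plenty of benzyladenine (BA) with a little naphthaleneacetic acid (NAA) gives green callus that can later become embryogenic. That knowledge rests on one genotype of another species, so I'll begin with a pilot.

I'll make full-strength MS with 0.2 mg/L NAA, 3% sucrose and 0.3% Phytagel at pH 5.6–5.8, and add 1.0, 1.5 or 2.0 mg/L BA. Seed permitting, each gets three replicates of about 27 explants. A few routine plates will show whether my species tolerates the 2,4-D recipe.

The embryos go on whole, in darkness at 25°C. When the cotyledons, hypocotyl and plumule emerge, I'll culture them separately on the same medium, refreshing it every three weeks.

The form needs separate green, yellow and brown columns for day 20, or dying tissue could pick my winner. I'll favour the most green callus and break near-ties by least browning.

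Next I'll move green, compact pieces to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Habit would have me discard such firm lumps, so I'll label them clearly. I'll keep healthy yellow callus too, having no proof that it is useless.

Whatever becomes yellow-green goes onto 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, for scoring 20 days later. However well it grows on DKW, I shouldn't expect embryogenic tissue there.

Finally, I'll multiply my three stage rates. If this tree resembles its relative, a half times a half times a sixth gives about one success per 25 explants. The remaining seed stays in storage until I see actual embryos.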